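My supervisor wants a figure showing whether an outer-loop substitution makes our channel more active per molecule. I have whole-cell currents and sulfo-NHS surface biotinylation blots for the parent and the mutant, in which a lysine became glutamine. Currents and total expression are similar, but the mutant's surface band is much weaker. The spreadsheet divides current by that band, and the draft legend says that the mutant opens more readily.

The claim depends entirely on the denominator. This reagent labels lysines, and we removed one. If it was the main accessible site, unchanged delivery would give a weaker band and falsely inflate activity per channel.

First I'll examine both structural models, ignoring outer lysines that are buried, membrane-adjacent or salt-bridged. If the substitution removes or disturbs an exposed site, these bands cannot be compared.

My replacement measure would be confocal overlap between mCherry-tagged channels and EGFP-CAAX, with surface-targeted and ER-retained parents as references. Using blind cell selection and constant imaging and threshold rules, I'll calculate the fraction of above-threshold marker intensity lying in pixels where the channel also passes threshold, then average across independent transfections. Plasma membrane blots, normalized to Na/K-ATPase and checked against the retained parent and an ER marker, will provide confirmation.

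If both methods show similar delivery, the gating claim loses its support. I won't divide current by the overlap score, which is only known to resolve large differences. Establishing a change in opening would take single-channel recordings.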